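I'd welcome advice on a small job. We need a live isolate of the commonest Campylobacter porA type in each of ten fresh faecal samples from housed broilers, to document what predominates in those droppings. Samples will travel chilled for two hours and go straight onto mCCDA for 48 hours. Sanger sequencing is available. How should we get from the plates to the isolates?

Most people would worry about enrichment broth favouring certain types, but you are plating directly.

You will still keep a little growth and discard the rest, which misleads if the discarded part holds something substantial and different. Cultured gut pieces, for instance, can shed their responding villi into the medium and then seem unresponsive. In chicken caeca, where abundant Campylobacter types often coexist, dozens of picks can all be a minority type, so ranking needs deep sequencing of the sample and a plate sweep.

Your samples, though, are broiler faeces. There, one type usually exceeds 90% and ordinary picks do recover it, although the evidence covers few flocks.

Pick a handful of separate colonies per sample, restreak them, and sequence porA. Store one isolate of the majority type, labelled as the predominant faecal type.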